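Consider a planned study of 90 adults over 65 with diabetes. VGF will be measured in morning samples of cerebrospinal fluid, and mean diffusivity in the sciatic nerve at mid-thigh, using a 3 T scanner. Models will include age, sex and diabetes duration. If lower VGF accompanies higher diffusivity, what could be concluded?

Pairing a concentration with an imaging score invites the question of whether some bystander affects both, since a bystander's contribution is easily mistaken for signal. Nucleic acids in cell extracts, for example, make a fluorescent probe appear bound to protein, probably by slowing its rotation through viscosity.

In brain studies, large ventricles may dilute VGF and simultaneously inflate white matter diffusivity, creating a negative association. That artefact needs ventricular fluid to enter the imaged voxels. These voxels lie in the thigh, where there is none, so dilution has no matching imaging error to pair with.

Interpret the result in the usual way. Report the adjusted coefficient and confidence interval, without a ventricular term, and conclude that lower VGF concentration is associated with higher nerve diffusivity. As with any cross-sectional result, leave the causal direction open.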